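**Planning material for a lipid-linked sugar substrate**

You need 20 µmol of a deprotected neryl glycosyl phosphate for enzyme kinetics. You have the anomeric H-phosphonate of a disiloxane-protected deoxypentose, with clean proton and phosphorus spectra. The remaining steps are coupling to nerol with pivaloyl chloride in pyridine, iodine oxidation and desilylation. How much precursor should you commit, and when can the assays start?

A budget based on fast, high-yielding nucleotide couplings will leave you short of both substrate and time. Pyridine can displace activated phosphorus from this reactive anomeric carbon, diverting much of the sugar into an N-glycosyl pyridinium salt.

**Remedy.** Use hindered 2,6-lutidine for both coupling and oxidation. Per 0.1 mmol of dried precursor, take 1 mL of dry lutidine and five equivalents of nerol, then add 2.5 equivalents of pivaloyl chloride dropwise. Monitor by ³¹P NMR, allowing about 22 hours at room temperature. On completion, cool to 0 °C and stir for an hour with 1.5 equivalents of iodine in 1 mL of 50:1 lutidine/water. Quench with buffered thiosulfate, extract, and chromatograph with 1% triethylamine in the eluent.

**Budget.** Simple alcohols give about 40%, but assume 25% for a terpenol. You therefore need 80 µmol divided by your fractional deprotection recovery, or 160 µmol if you recover half. These estimates rest on one sugar, so run a small portion through to deprotected product before booking the assays.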